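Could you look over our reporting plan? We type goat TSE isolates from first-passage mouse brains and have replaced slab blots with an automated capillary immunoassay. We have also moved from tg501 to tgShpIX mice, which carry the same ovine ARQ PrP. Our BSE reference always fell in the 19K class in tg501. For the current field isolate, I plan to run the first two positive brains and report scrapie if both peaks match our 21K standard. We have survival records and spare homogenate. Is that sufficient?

It is not, because a precise instrument still measures what the recipient made. BSE can give 21K in tgShpIX mice, very roughly one brain in six, and your uniform tg501 results do not carry over despite the identical PrP. Scrapie can also give 19K after passage. I would base the call on the following plan.

1. Compare aliquots of the same homogenate in ARQ, ovine VRQ and bovine PrP mice. Include BSE and scrapie references for every line.

2. Analyse every positive brain separately, and count 19K, 21K and mixed profiles. Capillary sizes can differ from gel sizes, so assign classes against standards and confirm that mixed profiles resolve. Any 19K keeps BSE under consideration.

3. Calculate each line's transmission efficiency as the fraction positive multiplied by a survival score, leaving out negatives lost before day 100. Mean survival of positive mice scores 1.00 below 200 days, 0.83 at 200–299, 0.67 at 300–399, 0.50 at 400–499, 0.33 at 500–599 and 0.17 beyond that.

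4. Flag the isolate as BSE-like if the VRQ value is below both the ARQ and bovine values. This comparison is the main thing your plan lacks, and further runs on those two brains cannot replace it.

5. Examine glycoforms in the bovine PrP mice, using slab blots if your capillary assay is not validated for this. BSE is mostly diglycosylated, whereas scrapie-derived 19K is much less glycosylated. RIII mice offer a further check, with 19K expected for BSE and 21K for scrapie.

6. Exclude BSE only if both the efficiency profile and the protein patterns support scrapie. Report disagreement, or poor transmission throughout, as inconclusive.

The supporting evidence is narrow, so verify that your own references separate as expected and do not use the proportion above as an acceptance limit. Low titre can distort the profile, and performance on BSE and scrapie mixtures is unknown.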